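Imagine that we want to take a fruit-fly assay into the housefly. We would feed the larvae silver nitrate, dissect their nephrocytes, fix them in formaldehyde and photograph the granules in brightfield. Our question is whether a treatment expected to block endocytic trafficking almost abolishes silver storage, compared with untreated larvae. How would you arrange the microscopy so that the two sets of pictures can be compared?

Start by giving every specimen the same short dose of UV before you photograph it. Find the cells in brightfield, switch to a 100 W mercury lamp with the DAPI filter for ten seconds, and switch back. Leave the optics and camera settings alone, and expose the apparently empty cells as well.

Why not just take the picture? In fixed garland nephrocytes of Drosophila larvae, silver inclusions can be a mere yellow, and UV seems to bring them to brown. Following that exposure, normal cells display clear brown granules and severely defective ones display almost none. A pale, unexposed cell could therefore fool you into thinking that storage had failed.

That experience comes from Drosophila, and its transfer to houseflies is unproven. So take spare normal housefly cells, reared with and without silver, and photograph them at zero, ten and twenty seconds of accumulated exposure. If silver-free cells grow brown granules, you cannot credit the colour to silver. If the inclusions start dark and stay unchanged, plain brightfield will do. If only the silver-fed cells brown, fix one exposure and use it throughout.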